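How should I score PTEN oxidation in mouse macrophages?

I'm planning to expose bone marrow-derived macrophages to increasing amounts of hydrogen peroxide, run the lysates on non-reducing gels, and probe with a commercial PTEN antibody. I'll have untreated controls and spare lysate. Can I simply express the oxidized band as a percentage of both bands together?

Check first, because that percentage underestimates oxidation if the oxidized form is poorly detected. This happens with one PTEN monoclonal in rat aortic smooth muscle cells given S-nitrosocysteine, but your combination remains open. Split each lysate, including controls, and blot equal loads with and without DTT on one gel. If the summed bands without DTT match the DTT signal at every dose, keep your percentage. If they fall short and DTT restores the control level, report loss of the reduced band relative to untreated cells, normalized to total protein, as an oxidation index.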